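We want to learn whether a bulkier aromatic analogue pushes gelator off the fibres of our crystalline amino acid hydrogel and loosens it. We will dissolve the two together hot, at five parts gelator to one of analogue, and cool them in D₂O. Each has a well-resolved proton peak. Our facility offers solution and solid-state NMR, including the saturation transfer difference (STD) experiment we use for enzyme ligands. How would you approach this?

With two similar compounds most people would ask about spectral overlap, but your resolved peaks dispose of that.

Consider instead the words "pushes off". They imply a limited supply of places, whereas a structure that assembles from solution can make room by growing. Its original component may then give a weaker exchange signal even as more of it turns solid, probably because it is released less readily.

If you borrowed your enzyme method, you might see analogue STD appear and gelator STD decline, and conclude that the network had loosened. Yet the analogue, despite its size and its exchange with solution, could be co-assembling into a stiffer gel. That decline accompanies stiffening, softening and no change alike, so take the measurements in this order.

Begin with fully relaxed proton spectra against a coaxial standard, after intensities level off. Only dissolved material is visible, so comparison with an additive-free gel of equal gelator concentration tells you whether any gelator has been released. Next, examine wet gels by carbon-13 cross-polarisation magic angle spinning. Broad analogue peaks suggest incorporation, while sharp ones matching the pure compound, with extra powder diffraction reflections, indicate separate crystals. Only then interpret STD, comparing initial slopes from 0.25–6 seconds of saturation. Incorporation with less dissolved gelator makes stiffening plausible, but you will need rheology to confirm it.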